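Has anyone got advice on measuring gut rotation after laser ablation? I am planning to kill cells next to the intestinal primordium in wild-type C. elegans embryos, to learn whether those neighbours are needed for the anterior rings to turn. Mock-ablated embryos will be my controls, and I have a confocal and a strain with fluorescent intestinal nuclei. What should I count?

Best answer: Most people would start by counting rings with one dorsal and one ventral nucleus. That works for int2, int3 and int4 in intact wild type. In unc-6, unc-40 and madd-2 mutants, however, nuclei can sit in those positions while cell outlines show defective rotation. This has been noticed without being tallied, and it may or may not happen after ablation. If it does, you could dismiss a neighbour that matters.

Add a membrane label and collect stacks from about 20 ablated and 20 mock-ablated embryos. Use the mount you intend to keep, at a stage when these rings have normally turned. Hide the treatment labels and score every ring by its nuclei. Then score the same stacks independently by cell boundaries, judged against the dorsal and ventral midlines in transverse projections. Check direction separately by following left and right cells in dim time-lapse recordings from before rotation.

Pay most attention to rings that fail to turn, since agreement in normal rings cannot settle this. If the scores match there too, use nuclei. If failed rings often have dorsal and ventral nuclei, switch to membranes.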